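A biochemist who finds histones in a nuclear fraction naturally assumes that the other chromatin proteins came along too. Yet the loosely bound gene regulator YAP1 escapes during lysis and washing. It appears mostly soluble, while the firmly bound histones suggest that all went well.

Someone isolating a myosin motor may similarly take the recovered partners for the full set. But calmodulin can be missing, despite filling most of the working motor's light-chain sites, probably because it dissociates during washing. In each case, a durable survivor gives false confidence about a less durable neighbour.

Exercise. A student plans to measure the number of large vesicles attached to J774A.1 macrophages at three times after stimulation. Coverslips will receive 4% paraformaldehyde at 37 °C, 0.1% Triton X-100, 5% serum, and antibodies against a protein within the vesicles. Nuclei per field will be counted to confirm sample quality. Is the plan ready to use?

Solution. The quality check follows a robust component through an extraction, while the measurement concerns a frail one. Because extraction breaks weak associations before strong ones, such a check can pass after the material of interest has gone.

The adherent cells match the histones and the motor's tightest partner. The vesicles match YAP1 and calmodulin, and permeabilization matches lysis and washing. Nuclear counts will look normal while vesicle counts fall, possibly flattening the time course. Crosslinking protects YAP1, but that remedy is insufficient here, since the vesicles stay fragile after fixation.

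The detergent step must therefore change. Just 0.01% SDS plus 0.004% Triton can detach these vesicles. Substitute 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature, followed by one gentle wash and detergent-free staining. At each time point, check retention by counting vesicles in transmitted light after fixation and again after staining. Roughly half may still disappear, so state that stained counts underestimate the original number.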